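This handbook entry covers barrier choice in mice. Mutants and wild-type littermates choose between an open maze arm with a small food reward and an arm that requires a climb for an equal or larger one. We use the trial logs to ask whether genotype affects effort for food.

1. Count the mice that always climb, and compare genotypes with Fisher's exact test. An excess can mimic eagerness for small rewards and conceal reduced climbing for large ones.
2. Run the same model with and without them, because normal random effects may capture them poorly.
3. Present the counts and both fits, since removing climbers lowers the mean by construction.
4. Recheck every cohort. Human patients can show about triple the control rate of such responding, but that finding is inconsistent and may not transfer to mice.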